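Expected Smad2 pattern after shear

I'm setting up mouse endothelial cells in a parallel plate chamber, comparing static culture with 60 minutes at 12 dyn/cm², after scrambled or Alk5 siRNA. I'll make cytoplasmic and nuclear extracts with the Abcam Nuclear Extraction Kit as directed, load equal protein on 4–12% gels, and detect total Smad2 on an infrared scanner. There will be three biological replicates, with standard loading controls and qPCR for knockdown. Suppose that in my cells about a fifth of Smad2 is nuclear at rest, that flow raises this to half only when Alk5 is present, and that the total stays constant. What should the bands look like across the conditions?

The kit releases cytoplasm first and then extracts the pelleted nuclei. Equal protein loading overrepresents the smaller nuclear pool, so compare conditions within each fraction. Could carryover hide the shift? Even if a tenth of cytoplasmic Smad2 followed the nuclei in every sample, the nuclear share would read 28% versus 55%, still an obvious rise.

Expect a band near 55–60 kDa. With scrambled siRNA, flow should make the nuclear band roughly 2.5 times stronger and reduce the cytoplasmic band to about 60% of its static intensity. With Alk5 siRNA, both static and sheared samples should resemble the scrambled static pattern. Loading controls should stay level within each fraction.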